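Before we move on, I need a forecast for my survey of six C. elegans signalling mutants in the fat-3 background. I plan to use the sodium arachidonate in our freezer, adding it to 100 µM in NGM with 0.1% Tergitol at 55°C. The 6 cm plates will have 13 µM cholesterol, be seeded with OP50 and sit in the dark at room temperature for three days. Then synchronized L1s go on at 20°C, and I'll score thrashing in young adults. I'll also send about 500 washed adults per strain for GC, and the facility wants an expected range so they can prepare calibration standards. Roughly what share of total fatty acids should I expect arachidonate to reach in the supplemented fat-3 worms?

The fat-3 worms lack Δ6 desaturase and make very little C20 polyunsaturated fat, so nearly all their arachidonate will come from the plates. Will it reach them? The freezer stock could have oxidised, but nothing stated suggests that, and addition at 55°C followed by dark storage is ordinary handling. Tergitol disperses the fatty acid and is tolerated at 0.1%, while the cholesterol is at its standard level and contributes no fatty acids. OP50 can burn some of the supplement during those three days, but it also builds it into its own lipids, which helps deliver it. With feeding from L1, I expect substantial uptake.

Uptake isn't the same as the arachidonate peak, though. The mutation blocks the pathway upstream of the supplement and leaves the FAT-1 omega-3 desaturase intact. Arachidonate is therefore also a substrate, which FAT-1 converts to eicosapentaenoic acid, or EPA. Wild-type worms typically hold only 1 to 2% arachidonate against roughly 10 to 20% EPA, so that conversion is efficient. Continuous feeding should shift the ratio towards arachidonate, but I'd still expect much of the supplement to appear as EPA. A modest arachidonate peak could thus accompany successful supplementation, and restored thrashing could reflect either lipid.

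Could anything else move the measured share much? Residual bacteria would add some unconverted supplement, but washing should make that minor. The signalling mutations might alter feeding or fat storage, which widens my range without giving it a direction. Using 500 adults limits the absolute signal, but shouldn't change the proportions.

My forecast is that arachidonate will reach about 4% of total fatty acids, with most strains between 2 and 8%, and that EPA will probably be higher, around 10 to 15%. I'm confident of substantial conversion but only moderately sure of the percentages, which are estimates from typical composition. I'd ask the facility to calibrate arachidonate from about 0.5 to 15% and include an EPA standard covering up to 25%.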